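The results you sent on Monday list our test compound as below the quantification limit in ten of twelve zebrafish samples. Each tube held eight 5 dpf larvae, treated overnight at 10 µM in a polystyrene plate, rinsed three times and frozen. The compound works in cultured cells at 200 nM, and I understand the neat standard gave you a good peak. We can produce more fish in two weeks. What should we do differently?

I'd pool 30 larvae per tube and dose in glass. Most likely eight fish held too little compound to quantify, possibly worsened by losses to polystyrene. Keep the rinses cold and under a minute in total, then remove all liquid before freezing.

Please collect triplicate pools at two hours and overnight, plus untreated fish. Levels can stay far below the bath and fall overnight as larvae clear the compound. That doesn't happen everywhere, so compare both times to check. Send starting and final bath samples too, including from fish-free glass and polystyrene wells. Loss only in plastic means adsorption, while loss in both suggests instability or precipitation, needing fresh solution or a lower dose.

Before you dose, we should spike blank larval homogenate, since a neat standard won't reveal poor recovery or ion suppression. Either would call for better extraction or cleanup. If recovery and bath levels are fine but fish remain low at both times, try injection.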